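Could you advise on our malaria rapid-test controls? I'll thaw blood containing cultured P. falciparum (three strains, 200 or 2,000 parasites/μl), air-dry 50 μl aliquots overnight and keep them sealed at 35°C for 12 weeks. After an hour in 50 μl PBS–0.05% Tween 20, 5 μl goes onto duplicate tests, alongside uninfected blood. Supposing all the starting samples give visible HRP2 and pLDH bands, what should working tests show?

Let's follow the two antigens through each step. Thawing lyses the cells, which is harmless because the test lyses them anyway. Adding 50 μl restores approximately the original volume, so we have no meaningful dilution. PBS and 0.05% Tween are mild, and the detergent helps recovery and limits sticking to the tube, as does the abundant blood protein. Dried blood can dissolve incompletely, but an hour with mixing should recover most of it.

Drying and warm storage are where the antigens part company. HRP2 is repetitive and largely disordered, with little folded structure to lose, so we expect its epitopes to survive. pLDH is a folded tetramer, and denaturation or aggregation can prevent antibody binding. Sealing the tubes also traps any moisture left after air-drying, which promotes damage over 12 weeks at 35°C.

How much loss would matter? At 2,000 parasites/μl, we have roughly tenfold headroom or more. At 200, pLDH is often already near the detection limit, so losing half could erase a band. That is quite plausible here, and a visible starting band does not guarantee any margin.

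We should therefore expect working tests to show HRP2 at both densities and usually pLDH at 2,000, but faint or absent pLDH at 200, varying with strain and brand. Uninfected blood should show only the control line. A missing low-density pLDH band cannot by itself condemn a kit. Before using that band for pass or fail, we should compare stored aliquots with frozen starting material on a known good lot, and keep pLDH controls cold and desiccated.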